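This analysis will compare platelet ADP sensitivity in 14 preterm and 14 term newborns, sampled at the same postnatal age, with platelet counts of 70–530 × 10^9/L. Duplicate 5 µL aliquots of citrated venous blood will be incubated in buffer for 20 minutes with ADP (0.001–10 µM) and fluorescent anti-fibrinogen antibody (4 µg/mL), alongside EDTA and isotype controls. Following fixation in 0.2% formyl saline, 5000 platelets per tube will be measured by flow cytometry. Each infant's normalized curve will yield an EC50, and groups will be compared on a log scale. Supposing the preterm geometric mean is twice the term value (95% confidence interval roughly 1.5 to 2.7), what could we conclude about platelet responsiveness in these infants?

Let's start with the nearly eightfold spread in platelet count. Could platelet-rich samples soak up reagents and shift their curves? At the highest count, we have about 2.7 million platelets per tube. Assuming roughly 50 µL and a thousand ADP receptors per platelet, we get around 0.1 nM receptor, against an EC50 probably in the hundreds of nanomolar. A twofold shift would require losing about half the ADP, so we are nowhere close.

What about the antibody, at roughly 27 nM? It recognizes plasma fibrinogen too, and that pool greatly exceeds the few nanomolar bound to platelets. The labelled fraction therefore barely depends on count. Differences in plasma fibrinogen can change brightness, but normalizing each curve largely removes that. We also measure fluorescence per platelet, while dilution without stirring limits aggregation and stimulation by neighbours. Count is an unlikely explanation.

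So we can conclude that these preterm infants' platelets are less sensitive to ADP, needing about twice the concentration, plausibly 1.5 to 2.7 times, to reach half their own maximal fibrinogen binding. Because we normalized, this describes sensitivity and leaves maximal response as a separate question. It doesn't by itself establish bleeding risk.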